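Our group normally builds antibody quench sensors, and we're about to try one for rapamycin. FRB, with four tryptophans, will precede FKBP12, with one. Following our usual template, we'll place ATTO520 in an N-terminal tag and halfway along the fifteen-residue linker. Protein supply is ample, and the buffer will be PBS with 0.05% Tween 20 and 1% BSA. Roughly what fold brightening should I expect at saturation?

You are carrying a way of darkening the resting state from one kind of protein to another. That improves contrast only when the new protein's binding event reverses the added darkening. If both states are dimmed, nothing is gained, and the change you wanted may become harder to see.

Two dyes close together can quench one another, and in some antibody sensors antigen binding relieves this. Rapamycin draws FRB and FKBP12 together, with no guarantee of parting your dyes. A mid-linker dye lowers the response of this pair, possibly because the dyes go on quenching each other in the bound state. So expect less than the roughly 1.5-fold available from the singly labelled version. I can't predict the exact shortfall, and making more protein won't correct a ratio.

Begin with a single N-terminal ATTO520 and keep FRB, the domain richer in tryptophan, directly after it, with a spacer of about eight residues. Remove the amber codon from the linker. Measure 0.5 nM sensor without ligand and with 1 µM rapamycin, including a solvent control. If that response seems small, work on releasing more of the existing quenching before adding any, because binding already leaves most of it in place.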